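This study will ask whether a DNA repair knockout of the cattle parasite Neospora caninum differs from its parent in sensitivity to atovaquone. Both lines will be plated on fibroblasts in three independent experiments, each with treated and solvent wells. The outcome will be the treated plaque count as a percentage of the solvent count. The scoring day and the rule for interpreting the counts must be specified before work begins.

The conventional choice would be to score everything within a week. In Toxoplasma, that leaves a tolerant TgMSH1 mutant and its parent equally blank in atovaquone, whereas day 12 separates them. Sluggish growth during exposure is the leading explanation, ahead of a resting state that ends as the drug degrades. Because Neospora could do likewise, a pilot will keep an extra treated plate to day 12, with drug left on and spare wells inspected for vacuoles. If plaques emerge late, we will fix both lines at that later time and judge the knockout's percentage against the parent's.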